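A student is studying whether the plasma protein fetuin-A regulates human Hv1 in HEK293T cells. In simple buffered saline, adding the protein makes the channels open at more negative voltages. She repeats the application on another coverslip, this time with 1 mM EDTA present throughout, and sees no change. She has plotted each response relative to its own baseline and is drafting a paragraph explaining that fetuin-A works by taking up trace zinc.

External EDTA or EGTA alone shifts Hv1 activation by approximately −40 mV in HEK293T cells, so her two baselines are not equivalent.

Question 1. Does her result establish zinc removal?

It does not. Zinc removal fits, but a directly binding activator could also fail once EDTA has saturated the gating shift. Why chelators cause that shift remains uncertain.

Question 2. Which comparison should she make?

She should record chelator-free saline, fetuin-A, EDTA and both together, at identical pH and without added divalent ions. She should divide current by driving force, fit Boltzmann curves and compare absolute half-activation voltages. Plotting only changes from each baseline conceals what EDTA did.

Question 3. What would support direct action?

In chelator-free saline, the response should persist in H140A, a mutant with much weaker zinc binding. Altered responses after S3–S4 loop swaps or mutations would suggest a specific contact, although H193 changes are ambiguous because that residue coordinates zinc. FRET should independently show association beyond that of an unrelated protein of similar mass.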